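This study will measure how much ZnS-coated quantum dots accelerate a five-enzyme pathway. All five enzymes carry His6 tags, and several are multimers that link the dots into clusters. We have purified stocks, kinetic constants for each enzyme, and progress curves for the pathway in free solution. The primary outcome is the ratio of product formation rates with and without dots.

Most people would first premix the enzymes and add the dots last, but that can understate the achievable acceleration. Binding is fast and tight, so addition order probably decides which enzymes become neighbors. We expect pathway order to give higher flux than premixing, and reverse order to give lower flux.

We will prepare five conditions in triplicate:

1. The forward condition starts with buffer and dots, then receives each enzyme in reaction order, with gentle mixing and a 10-minute wait after each.
2. The stepwise condition receives one fifth of the dots before each enzyme, in reaction order, with 10 minutes between additions. Fresh surface should raise flux further.
3. The reverse condition follows the forward schedule, starting with the last enzyme.
4. The premixed condition receives dots last.
5. The free condition omits dots.

Enzyme concentrations, final incubation and, where present, total dots will match. After adding substrate and cofactors, we will record without shaking and divide each early linear rate by the free rate. Because results across laboratories are mixed, this comparison will determine which assembly we adopt.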